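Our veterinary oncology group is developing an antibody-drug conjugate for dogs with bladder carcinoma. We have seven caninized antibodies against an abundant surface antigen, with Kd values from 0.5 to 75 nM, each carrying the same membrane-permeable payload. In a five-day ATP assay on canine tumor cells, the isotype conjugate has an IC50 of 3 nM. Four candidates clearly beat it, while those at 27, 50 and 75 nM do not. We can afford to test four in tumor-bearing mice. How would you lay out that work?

Reopen the choice of four first, because the ATP assay may have passed over your best conjugate. Potent conjugates kill cultured cells through pinocytosis or free payload at concentrations too low for a moderate binder to engage its target. In an animal, that same binder may spread farther from vessels and escape some target-mediated clearance.

1. Work out what the assay could detect. Occupancy is roughly C/(C + Kd), ignoring avidity, where C is the isotype IC50. At 3 nM, your tightest binder reaches 86%, but the three apparent failures reach only 4–10%. Their negative results are uninformative.
2. Qualify all seven by internalization and by specific cell binding after conjugation. Titrate well above Kd, to around 1 µM for the weakest, alongside antigen-negative cells. Drop those that fail either test or have poor conjugate quality.
3. Fill your four places with a spread of affinities and epitopes, including at least one of the weaker three if it qualifies. Use viability data only to describe payload sensitivity and background killing.
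4. Treat mice at equimolar doses with matched drug loading. Include the isotype conjugate to establish that tumor control depends on the target.
5. Lower the dose in roughly threefold steps until the groups diverge, and measure tumors for six to seven weeks. A generous dose or an early finish can make all four look equally good.
6. Stain satellite tumors at 24–72 hours, using anti-canine IgG for your antibodies, to see how far each travels from vessels. Sample blood for at least three weeks, because clearance differences may be invisible in the first.
7. Select for lasting control at low doses, and assess tolerability separately, since mice cannot establish safety in dogs.

Support for this approach is limited, and the advantage varies with payload. It identifies no ideal Kd, so your own dose reduction must show which affinity works here.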